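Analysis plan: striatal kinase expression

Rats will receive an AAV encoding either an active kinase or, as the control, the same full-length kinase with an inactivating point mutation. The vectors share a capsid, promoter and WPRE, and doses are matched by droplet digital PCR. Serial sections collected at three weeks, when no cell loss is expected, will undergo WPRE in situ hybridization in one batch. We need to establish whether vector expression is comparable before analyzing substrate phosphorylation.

Compare background-subtracted WPRE density between the groups in the usual way. Use identical imaging settings and striatal boundaries, average the sections within each rat, and report the group ratio with its confidence interval. Inspect injection placement as well.

Density can misrepresent delivery when a control lacks an open reading frame, because such RNA tends to give faint puncta even after a good injection. Here both transcripts encode a full-length protein, so both should fill cells. A markedly faint control should therefore be investigated as a possible injection, vector or staining problem.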